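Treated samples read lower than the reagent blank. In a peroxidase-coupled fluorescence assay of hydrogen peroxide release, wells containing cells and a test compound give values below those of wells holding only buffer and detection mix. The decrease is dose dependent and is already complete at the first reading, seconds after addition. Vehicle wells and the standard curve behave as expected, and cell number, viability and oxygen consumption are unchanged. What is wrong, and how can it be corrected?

Your compound is almost certainly interfering with the readout, most likely by quenching or chemically reducing the fluorescent product. The blank contains some oxidized probe (resorufin, if you use Amplex Red), so even abolishing cellular release would not instantly take readings below it. Peroxide scavenging or interference with peroxidase is possible too, but would mainly prevent new signal from forming.

One cell-free plate will separate these. React about 1 µM peroxide with detection mix to completion, read it, add your compound series and read again. An immediate drop means quenching or loss of product. Compound absorbance at your excitation or emission wavelength suggests optical filtering, whereas loss of resorufin's absorbance near 570 nm suggests a chemical change. Check pH too, because resorufin dims below about 7. In parallel wells, add compound before peroxide. Any extra loss indicates scavenging or interference with the enzyme reaction.

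If pH has shifted, neutralize the stock. For modest optical interference, use blanks and standard curves containing each compound concentration. For chemical interference, pretreat the cells, wash, and assay without compound, confirming that a peroxide spike is fully recovered. If the compound must stay present, try an intracellular sensor such as HyPer7.

Don't set the negative values to zero or report them as reduced release, since these wells cannot tell you what the cells produced.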